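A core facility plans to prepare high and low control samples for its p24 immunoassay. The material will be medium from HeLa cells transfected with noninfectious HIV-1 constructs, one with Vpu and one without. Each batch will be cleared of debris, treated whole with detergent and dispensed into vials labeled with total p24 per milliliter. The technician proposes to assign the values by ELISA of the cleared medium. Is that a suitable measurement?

Yes. The choice of sample becomes a problem when a p24 ratio from medium is presented as a ratio of particles. In HeLa cells, a Vpu effect of about 5–8-fold in clarified medium can be about 20-fold in pellets. Results differ between laboratories, so anyone making a particle claim should check the pelletable fractions and recovery in their own system.

These vials, however, will contain whole medium and will be labeled with total p24. Free antigen and antigen liberated from particles by detergent both belong in that value. It makes no difference whether the gap between medium and pellets comes from pelletability, transfection or handling, since none of these changes what an assay of the finished batch is meant to measure. A pellet measurement would omit antigen that is actually in the vial.

The technician should therefore clear the medium, add the detergent, and assay dilutions that fall within the standard curve. Each batch should then be labeled with its measured total p24 concentration, as proposed.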